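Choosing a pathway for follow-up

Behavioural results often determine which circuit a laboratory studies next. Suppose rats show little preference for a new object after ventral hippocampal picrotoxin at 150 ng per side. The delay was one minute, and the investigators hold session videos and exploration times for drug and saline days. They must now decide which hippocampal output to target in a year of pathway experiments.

A quick verdict would blame a cortical target, wrongly taking for granted that memory failed and that brief delays bypass the hippocampus.

The first assumption matters most. This "subconvulsive" dose can bring on seizure-related signs in most rats and diminish sampling, even without aversive procedures. Before choosing a pathway, review the footage for wet dog shakes, twitching, wild running, clonus and loss of posture. Remove rats that convulsed or explored for under 5 seconds in either phase. Then ask whether milder signs predict the index, (novel − familiar)/(novel + familiar), and whether treatment changed sample exploration or line crossings. If so, repeat at a lower, piloted dose, remembering that 100 ng can cause the same trouble.

The second assumption is unsafe because dorsal inactivation can impair recognition at one minute. Run counterbalanced muscimol tests. If ventral inactivation spares performance while well-tolerated disinhibition impairs it, connected regions become plausible targets, the dorsal hippocampus among them. Published findings are inconsistent, so confirm both tolerability and dorsal dependence locally before committing.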